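When a test needs something beyond the event you care about, a blank result has two meanings: the event failed, or the extra requirement did.

Plant biologists track a membrane lipid with a fluorescent sensor that should move to it. In roots, the lipid can soar while the sensor stays put, possibly because native proteins occupy the binding sites. Good plant lines then get discarded.

Mycologists measure cell fusion by counting colonies that inherit both parents' drug resistances. Some mutants fuse normally yet give few colonies, probably because the fused cells arrest or die. One assay demands binding, and the other demands growth.

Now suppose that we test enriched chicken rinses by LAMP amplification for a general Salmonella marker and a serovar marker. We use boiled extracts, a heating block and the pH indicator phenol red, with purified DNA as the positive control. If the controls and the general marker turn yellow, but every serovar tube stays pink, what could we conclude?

Our dye demands enough acid on top of amplification, so feeble positives may look like nothing. New DNA is our lipid or fused cell, and yellow is our relocated sensor or colony. We could wrongly declare the serovar absent. The general marker offers no protection, because it uses different primers, and the controls contain no chicken.

One primer set can amplify in food extract without changing the colour while its neighbours work. Whether ours does needs testing. Spike Salmonella-free rinse in replicate with tenfold steps from 1 to 10,000 CFU, enrich, and compare colour, gel and qPCR for both targets. A ladder of bands from a pink tube would show that the readout failed. Meanwhile, retest the pink samples by qPCR, or report "not detected by colour, unconfirmed".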